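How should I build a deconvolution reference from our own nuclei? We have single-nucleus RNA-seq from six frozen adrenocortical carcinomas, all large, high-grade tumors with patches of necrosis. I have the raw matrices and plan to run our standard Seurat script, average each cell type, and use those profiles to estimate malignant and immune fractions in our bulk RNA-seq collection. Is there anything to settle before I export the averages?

Check which nuclei your script keeps. Many scripts drop everything above 5% mitochondrial counts, but tissue that was dying in the patient can exceed that with good RNA. You could lose most of a sample and build the malignant profile from an unrepresentative remnant.

Correct ambient RNA, remove doublets, and start with floors of 500 UMIs and 300 genes. Calculate 100 × mitochondrial UMIs / total UMIs and exclude only values above about 50%. Run SCTransform with that percentage regressed out, then cluster. Subcluster any mitochondria-rich group and examine lineage markers, proliferation and inferred copy number. It may mix cancer and immune cells, so avoid averaging it as one type.

A RIN of at least 7 and adequate counts argue against degradation. Cleaved caspase-3 staining in adjacent sections is stronger evidence of death within the tumor. Keep supported populations and drop low-complexity clusters with no lineage.

The 50% limit has little validation, so deconvolve with references built with and without these nuclei, and report how far the estimates move.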